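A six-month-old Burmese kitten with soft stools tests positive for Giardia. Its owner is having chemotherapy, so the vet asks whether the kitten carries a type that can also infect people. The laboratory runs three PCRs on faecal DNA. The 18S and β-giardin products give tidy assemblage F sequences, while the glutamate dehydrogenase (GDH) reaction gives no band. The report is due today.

1. What do the two sequences establish?

They show that F is present. Both PCRs can favour one member of a mixture and often miss B, so even tidy, matching reads cannot exclude a zoonotic co-infection.

2. What should today's report say?

It should say, "Assemblage F was detected, and zoonotic status is undetermined." GDH might have exposed B, but it failed.

3. What would change that verdict?

Repeat GDH or add assemblage-specific PCRs. Any reliable A or B means "yes". "None detected" requires successful assays capable of finding both in mixtures.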